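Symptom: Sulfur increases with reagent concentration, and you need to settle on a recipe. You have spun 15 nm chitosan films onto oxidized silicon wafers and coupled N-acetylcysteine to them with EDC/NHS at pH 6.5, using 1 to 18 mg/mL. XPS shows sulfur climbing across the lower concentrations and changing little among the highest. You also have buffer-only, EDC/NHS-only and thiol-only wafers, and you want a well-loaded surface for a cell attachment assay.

The usual approach is to read sulfur as a measure of grafting and pick the start of its plateau, and its weakness is that XPS also counts sulfur attached to other things. That becomes serious when very thin chitosan is adsorbed on gold. Excess thiol can apparently displace the polymer and bind the metal, so sulfur increases as the coating disappears. On gold, you would first reject any film that had thinned and showed more substrate signal.

These films are on oxidized silicon, which does not bind thiols that way. The reagent has no metal to compete for, so go ahead with the ordinary reading.

1. Multiply each wafer's total sulfur by the fraction of its S 2p area near 164 eV. This leaves out oxidized sulfur and any MES buffer residue at 168–169 eV.
2. Confirm that the result exceeds the controls, especially the thiol-only wafer, which shows simple adsorption.
3. Plot it against concentration and use the lowest concentration on the plateau.

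There is no reason to lower the dose for fear of displacement.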